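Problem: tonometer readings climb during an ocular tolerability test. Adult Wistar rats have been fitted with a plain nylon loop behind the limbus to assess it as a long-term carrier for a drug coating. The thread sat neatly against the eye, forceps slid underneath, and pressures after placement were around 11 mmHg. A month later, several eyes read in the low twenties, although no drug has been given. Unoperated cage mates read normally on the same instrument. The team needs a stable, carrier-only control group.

Likely cause: The fit of the loop is the first suspect. In rats, a flat circumlimbal thread can bring on sustained hypertension after three to five weeks, apparently by tightening. Forceps clearance and a normal early reading do not exclude this. Older animals are also affected, and no alternative knot has been shown to prevent it.

Remedy: Rebuild the control group with visibly slack loops.

1. Plot each existing eye's pressures. Report the hypertensive eyes and do not reuse them as healthy controls, since they may have lost ganglion cells.
2. Take baselines in fresh animals and write down a pass criterion. At least 80% of readings below 20 mmHg is workable if it suits your strain's normal range.
3. Place 8-0 nylon 1.5 mm behind the limbus through five or six subconjunctival anchors, closing with a slipknot and three simple throws.
4. Most importantly, make sure you can see space between the exposed thread and the conjunctiva when the knot is complete. If the thread has settled flat, start again.
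5. Check pressure at two minutes. A spike toward 45 mmHg reveals a tight loop, but slack and flat loops both read normally.
6. Photograph a pilot set and watch it for no less than five weeks. Reproduce the fits that keep pressure normal, as nobody has defined the necessary clearance.
7. Continue weekly tonometry in all groups to the end, with rats awake and the hour held constant. Look for rising trends and document every exclusion.
8. Order extra rats, because a minority of slack loops may still fail. Two eyes of one animal tend to behave alike and should not count as separate replicates.

Limits: The evidence is thin and comes from Long-Evans rats, so let your pilot confirm the fit for Wistars and for coated thread. Slack loops can also lower acuity, so judge any drug effect on vision against carrier-only animals as well as baseline.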